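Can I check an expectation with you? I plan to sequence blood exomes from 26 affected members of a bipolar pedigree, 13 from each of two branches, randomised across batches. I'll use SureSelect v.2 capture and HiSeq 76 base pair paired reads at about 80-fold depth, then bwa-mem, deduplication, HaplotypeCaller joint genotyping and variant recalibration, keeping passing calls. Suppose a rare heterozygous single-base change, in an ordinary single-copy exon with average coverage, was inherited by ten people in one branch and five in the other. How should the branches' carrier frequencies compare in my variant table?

The comparison rests on individual heterozygous calls, so I'd ask whether errors that survive filtering could change who counts as a carrier. At about 80-fold depth, each carrier should have roughly 40 reads supporting the variant, which is very hard to miss, while a noncarrier should have almost none. Miscalls cluster in repeats, poorly covered exons and indels, and your site is none of those. Randomising batches also keeps technical differences from tracking either branch. So I'd expect the table to reflect inheritance: 10 of 13 carriers (77%) in one branch and 5 of 13 (38%) in the other, a twofold difference. The corresponding allele frequencies will be about 38% and 19%.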